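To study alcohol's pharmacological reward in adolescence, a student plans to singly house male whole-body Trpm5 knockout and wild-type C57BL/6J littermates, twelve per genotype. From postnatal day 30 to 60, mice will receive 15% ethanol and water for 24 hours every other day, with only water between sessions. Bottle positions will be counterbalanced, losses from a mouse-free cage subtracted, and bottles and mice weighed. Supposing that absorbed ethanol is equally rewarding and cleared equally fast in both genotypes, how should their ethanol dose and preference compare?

Two-bottle choice measures the appeal of a drink's flavour together with its effects after absorption. TRPM5 is a channel that taste cells use to signal sweet, bitter and umami, so whole-body deletion changes how ethanol tastes. This matters in C57BL/6J mice, whose heavy drinking depends partly on ethanol's sweet component. Knockouts lose much of that attraction and some bitterness, but still detect the smell and burn of 15% ethanol.

The knockouts should therefore probably take a lower dose in g/kg and show lower preference, despite identical reward and clearance. Counterbalancing and spill correction cannot remove this difference. Testing pharmacological reward requires bypassing the mouth, for example by conditioning place preference with injected ethanol.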